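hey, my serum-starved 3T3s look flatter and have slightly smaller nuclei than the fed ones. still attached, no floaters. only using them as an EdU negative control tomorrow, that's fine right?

Yes, that's fine. Starved 3T3s normally flatten, and their nuclei are a bit smaller because most are sitting in G0/G1. For tomorrow:

- Keep them in starvation medium during the EdU pulse, and use the same dose and timing as for the fed cells (10 µM for 1 to 2 hours is typical).
- Expect a few positive nuclei, usually under about 5% after 24 to 48 hours in 0.1 to 0.5% serum.
- Include a well with no EdU that still gets the click reaction, since that gives you the true background for setting your threshold.

Pipette gently against the wall when washing, as starved cells can lift more easily.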